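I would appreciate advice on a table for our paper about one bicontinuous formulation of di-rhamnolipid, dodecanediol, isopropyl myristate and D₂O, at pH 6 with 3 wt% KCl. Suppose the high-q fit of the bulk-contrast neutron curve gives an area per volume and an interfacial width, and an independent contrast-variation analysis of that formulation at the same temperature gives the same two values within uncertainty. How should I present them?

The independent contrast-variation agreement decides this. Bulk-contrast Porod results for di-rhamnolipid are normally labelled apparent, because even good fits give unusually low roughness and high area for the domain size. That caution applies when the fit is their only support, whereas both of your values have been confirmed for this very sample. Tabulate the two determinations with their uncertainties, state the composition and temperature, and give the period and correlation length from the peak as usual. Go ahead and report the area and width as properties of this formulation's film.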